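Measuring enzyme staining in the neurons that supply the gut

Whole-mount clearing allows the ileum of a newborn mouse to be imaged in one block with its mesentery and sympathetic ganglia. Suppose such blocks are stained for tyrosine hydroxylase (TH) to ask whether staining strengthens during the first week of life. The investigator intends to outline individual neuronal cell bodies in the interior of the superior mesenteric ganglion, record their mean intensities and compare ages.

The location of the outline decides how much anatomical editing a measurement needs. When it encloses ileal wall, the surface must be inspected in 3D, incomplete wall rejected and incoming axon bundles trimmed away. That practice rests on images of cleared neonatal mouse ileum, in which the bundles are very bright and seemingly sound pieces can lack outer muscle and myenteric plexus.

Here the outlines enclose cell bodies within a ganglion beside the aorta, well away from the intestine. They contain neither gut wall nor the bundles entering it. The state of the ileal muscle coat in the cleared block therefore has no bearing on either the signal or the volume measured.

The standard method applies. Process all ages together and image them at the same settings. Outline the cell bodies, subtract background and divide each cell's summed TH intensity by its voxel count. Then average the cells within each pup and compare those averages across ages, as planned.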